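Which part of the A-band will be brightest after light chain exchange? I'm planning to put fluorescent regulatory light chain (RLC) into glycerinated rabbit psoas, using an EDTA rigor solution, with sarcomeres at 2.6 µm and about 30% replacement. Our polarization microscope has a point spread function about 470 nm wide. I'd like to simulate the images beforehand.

**Best answer:** Your label has to travel to its sites, and some routes are more obstructed than others. In that circumstance, a signal maps where the reagent can go as much as where its target is. Immunologists meet this with TIM-3, a receptor that cultured T cells can hold internally. Antibodies applied to intact cells miss that pool, so staining can fall as total protein rises.

Your likely obstruction is the overlap lattice. With 1.1 µm thin filaments, it starts about 0.2 µm from the M-line, leaving much of the proximal P-zone exposed and enclosing the C- and D-zones farther out. A uniform simulation would then make the center too dim, as would assuming that strained, actin-bound heads swap RLC fastest.

Expect the P-zone to be brightest. Exchange in rigor can favor sites outside overlap, with accessibility probably outweighing strain. At your resolution, the two P-zones should merge into one bright center. Experience differs among labs, so verify this on your images. Blur alone dims the tips, so compare blurred models with uniform and separate zonal densities, starting with 10% nonspecific binding. Draw structural conclusions from polarization normalized to total intensity.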